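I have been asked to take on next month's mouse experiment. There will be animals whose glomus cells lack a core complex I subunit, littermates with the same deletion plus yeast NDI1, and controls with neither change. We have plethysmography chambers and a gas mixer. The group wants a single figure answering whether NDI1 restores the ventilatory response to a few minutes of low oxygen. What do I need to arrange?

My first thought is whether NDI1 obliges me to arrange imaging. In glomus cells that have expressed it since embryonic life, matrix reactive oxygen species go up during acute hypoxia instead of down, even though oxygen sensing works. If this figure were meant to show normal redox signaling, I would want matrix roGFP recordings with and without the enzyme, alongside wild type.

But the figure is about ventilation. I can measure that directly, and no matrix result would change whether a mouse breathes harder. The ordinary protocol will do.

First, I will balance the groups for age and sex and have someone code the genotypes. I will calibrate the chambers each day, weigh the animals, and test at a consistent time and temperature.

Next, each mouse gets at least half an hour to settle, since a restless baseline could obscure the response. I will record quiet breathing in air, give five minutes of 10% oxygen, and return to air, logging chamber oxygen throughout. After recovery I will give 5% carbon dioxide, to check that an animal unresponsive to hypoxia can still increase its breathing.

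For analysis, I will fix the time windows beforehand and discard stretches of grooming or sniffing. Multiplying breathing rate by tidal volume gives ventilation, and subtracting each animal's baseline gives its response. Each mouse counts once.

The deciding contrast is between the deletion alone and the deletion plus NDI1. The controls will tell me whether any recovery is partial or close to full, and I will plot individual animals with confidence intervals for the differences.

If the response returns, the legend will say that NDI1 restores the hypoxic ventilatory response. I will reserve the chambers, order the gases and proceed with plethysmography alone.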